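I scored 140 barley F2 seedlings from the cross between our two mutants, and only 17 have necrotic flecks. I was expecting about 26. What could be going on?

It could well be chance. Assuming you expected 3/16, for recessive flecking suppressed by an unlinked recessive mutation, 17 of 140 gives a chi-square of about 4.0 and a P value near 0.05. That's too borderline to justify a new genetic model.

If the shortfall is real, the likeliest cause is that some seedlings haven't flecked yet, since flecking often depends on leaf age, light and temperature. Tag the 17 and rescore everything in two weeks, ideally beside the flecked parent sown at the same time. Holding the oldest leaves up to the light helps with faint flecks.

Next, you may be missing mutants through poor germination or transmission. Compare seeds sown with seedlings scored, as about a dozen lost mutants would explain the gap. Alternatively, one copy of the second mutation may partly suppress flecking, or modifiers may be segregating if the parents are different cultivars.

Genotyping both loci is the quickest way to separate these. Far fewer than 35 homozygotes for the flecking allele suggests loss or poor transmission. Clean homozygotes that are consistently heterozygous at the second locus suggest a dosage effect, while clean ones that are wild type there suggest late onset or modifiers.

Without markers, sow another 200 or so, germinating them on damp paper so you can count the failures.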